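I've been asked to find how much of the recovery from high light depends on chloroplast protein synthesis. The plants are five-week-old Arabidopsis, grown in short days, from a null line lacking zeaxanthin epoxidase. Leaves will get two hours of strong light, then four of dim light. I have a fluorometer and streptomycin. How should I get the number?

The obvious route is to subtract a drugged response from an undrugged one. That misleads when the drug also disturbs a second process feeding the readout, since both get booked to one target. The zinc chelator TPEN, for instance, also removes copper, so zinc can be credited with copper's work.

In ordinary leaves, streptomycin slows the conversion of zeaxanthin back to violaxanthin, apparently indirectly, even when Fv/Fm matches the controls. Treated leaves then differ in a protective pigment as well as in repair.

But that requires a conversion to slow, and my line has no epoxidase. Both groups will keep their zeaxanthin regardless.

So I'll subtract as usual. I'll infiltrate dark-adapted leaves with water or 3 mM streptomycin for an hour, expose them, follow Fv/Fm at 10–20 µmol photons m⁻² s⁻¹, and report the difference in recovery for this line.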